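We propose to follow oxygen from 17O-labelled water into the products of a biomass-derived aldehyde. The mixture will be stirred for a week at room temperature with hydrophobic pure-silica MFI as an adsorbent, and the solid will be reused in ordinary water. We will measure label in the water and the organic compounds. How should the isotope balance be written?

Each reading counts label in one oxygen pool, and MFI is another pool, because its framework exchanges with room-temperature water, often with little change in diffraction. Therefore, label added equals label in water, plus organics, plus framework. The last term is moles of framework oxygen times the rise in its 17O fraction. Measure that on dried, organic-free solid by short-flip-angle 17O NMR against a standard.

Expect ordinary water to draw label back out. Try storing the solid dry, test reuse on a small portion against a dry control, and remeasure after every wetting.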